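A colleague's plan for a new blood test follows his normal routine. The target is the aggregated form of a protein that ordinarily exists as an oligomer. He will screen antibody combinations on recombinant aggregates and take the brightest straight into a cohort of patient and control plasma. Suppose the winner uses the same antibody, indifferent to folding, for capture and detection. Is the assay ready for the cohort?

First compare the candidate pairs on plasma from about ten cases and ten controls, which takes about one plate. Purified material cannot show plasma background. With p53, a same-antibody pair can be brightest on recombinant aggregates yet leave controls almost level with patients. For another protein that is a risk to check, so he should keep his winner in the comparison, alongside a detector for an unfolding-exposed epitope if available. If his winner leaves controls near the blank and separates the groups, he should use it. Otherwise, he should take the better-separating pair, even if it is dimmer.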